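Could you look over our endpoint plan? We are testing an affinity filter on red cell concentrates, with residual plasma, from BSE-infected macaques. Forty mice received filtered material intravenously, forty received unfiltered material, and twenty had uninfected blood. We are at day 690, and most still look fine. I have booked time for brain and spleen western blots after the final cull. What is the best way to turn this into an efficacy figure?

Mice infected through blood can have negative brain and spleen blots. Some, including healthy-looking aged survivors, have prion protein (PrP) deposits only in spinal sections. Others have transmissible disease without detectable abnormal PrP. A filter that shifts cases towards these forms would look too good.

Record limb and tail weakness now. At the cull, take every mouse's whole cord with dorsal roots, and fix most of it, covering all levels. Fix half of each brain and spleen, freezing the rest for blots. Immunostain all fixed tissue, for example with SAF-32, validated on positive and aged negative cord. Grade vacuolation blind against your uninfected group.

Call any mouse with specific deposits or a positive blot infected. Treat unexplained neurological signs or excess lesions alone as suspected disease, even if RT-QuIC is negative.

Compute 1 − (filtered attack rate ÷ unfiltered attack rate), with confidence intervals, first for blot positives, then all infected, then adding suspects. Nobody yet knows whether your filter lets atypical disease through, but falling efficacy across these counts would suggest it.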